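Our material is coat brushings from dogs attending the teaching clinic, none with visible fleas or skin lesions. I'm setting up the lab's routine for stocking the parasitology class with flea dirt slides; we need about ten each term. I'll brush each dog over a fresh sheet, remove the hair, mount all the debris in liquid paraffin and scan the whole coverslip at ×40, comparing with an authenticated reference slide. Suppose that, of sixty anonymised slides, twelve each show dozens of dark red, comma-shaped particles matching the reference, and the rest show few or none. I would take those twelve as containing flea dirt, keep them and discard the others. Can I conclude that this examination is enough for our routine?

I need about ten slides that really contain flea dirt, so a wrongly kept slide matters much more than a missed one. Brushing may sample some coats poorly, and I may discard a few light positives, but I am not estimating prevalence or declaring any dog free of fleas.

Could the twelve be false positives? Soil, plant fragments and scabs can all be dark, and dried blood from scratching can be red. However, these dogs have no visible lesions, and scabs or grit would tend to be irregular. Dozens of particles combining the right colour with the comma shape, and matching an authenticated reference, are hard to explain that way. Seeing no fleas is no contradiction, because fleas are easily missed or groomed off while their faeces remain in the coat.

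Could the preparation mislead me? Water would dissolve the dried blood, but liquid paraffin should preserve its shape and colour. The particles are large enough to recognise at ×40, and scanning the whole coverslip avoids selecting a flattering field. A fresh sheet limits carryover, and even dirt transferred on a brush would still be flea dirt on an anonymous teaching slide.

Would a damp-paper test add anything? It would show that the material contains blood, but it would consume particles to support an identification already well founded on the features the class must learn to see.

Twelve slides would cover this term. Another term's yield could be lower, but that would mean brushing more dogs and would not affect the identification.

On those results, I can conclude that this examination is enough for stocking the class. I will keep the twelve, discard the rest and adopt the routine as written.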